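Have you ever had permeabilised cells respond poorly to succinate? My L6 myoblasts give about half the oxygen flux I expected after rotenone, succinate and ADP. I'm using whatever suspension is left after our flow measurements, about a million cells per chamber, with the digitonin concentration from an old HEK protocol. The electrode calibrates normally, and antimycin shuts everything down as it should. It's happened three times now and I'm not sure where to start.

My best bet is the digitonin dose, which transfers poorly between cell lines. Too little restricts succinate and ADP entry, while too much damages mitochondria.

1. Titrate it on freshly harvested cells. With 0.5 µM rotenone, 10 mM succinate and 2.5 mM ADP present, add digitonin in 2 µg/mL steps until flux plateaus. Then add 10 µM cytochrome c. A rise above about 15% suggests outer membrane damage, so use less.
2. Compare fresh, unstained cells with leftovers at that dose, since sitting in flow buffer can depress respiration. MitoTracker Green, if it's in your flow panel, may also lower complex II activity. Recount viable cells before loading, and reserve a separate unstained aliquot if fresh ones do better.
3. If both remain low, make fresh, neutralised ADP and succinate.

If nothing helps, check whether your expected value came from myotubes, which generally respire faster.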